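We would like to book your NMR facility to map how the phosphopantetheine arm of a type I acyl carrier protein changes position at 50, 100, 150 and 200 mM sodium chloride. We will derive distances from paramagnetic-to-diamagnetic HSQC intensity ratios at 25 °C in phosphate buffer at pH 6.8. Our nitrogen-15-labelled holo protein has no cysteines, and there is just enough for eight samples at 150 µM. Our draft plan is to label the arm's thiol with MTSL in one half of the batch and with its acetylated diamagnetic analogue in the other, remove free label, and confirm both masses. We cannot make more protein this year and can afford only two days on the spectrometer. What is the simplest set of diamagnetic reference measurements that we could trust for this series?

Your draft uses all eight samples: four salt concentrations times two labels. The usual economy would be to label everything with MTSL and reduce each sample with ascorbate, so the question is whether either reference could mislead here.

Off-target labelling is unlikely, because the arm carries the only thiol. A single reference for all salts is unsafe, because salt changes probe sensitivity and may change linewidths through the very motion you are studying.

Is the acetylated analogue equivalent to MTSL? On an ordinary surface site, it usually is. Here, however, the label sits where the cargo would, and may help decide whether the arm docks. Type I carrier proteins generally sequester cargo less than type II proteins, but transient contacts could still differ between an N-acetyl group and a nitroxide, and vary with salt. Correct masses would not reveal this, and the resulting intensity differences would be read as distances.

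Reduction gives a hydroxylamine, a much smaller change, in the same tube at almost the same concentration. Modest ascorbate normally spares the disulfide, and a concentrated stock adjusted to pH 6.8 barely alters the conditions. Incomplete reduction is the more plausible risk, particularly if the label is sheltered.

Time is adequate too. Eight spectra at three hours each take 24 hours, leaving a day for reduction and setup.

I would therefore skip the analogue, make four MTSL samples, and record each before and after reduction with about fivefold ascorbate (5 × 150 µM = 0.75 mM), keeping the remaining protein in reserve. Confirm with short spectra that intensities have stopped recovering, and use the same long recycle delay for both states, since the diamagnetic protein relaxes more slowly. I am fairly confident that these four references will be sound, although the distances will describe the arm carrying MTSL rather than the free holo arm.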